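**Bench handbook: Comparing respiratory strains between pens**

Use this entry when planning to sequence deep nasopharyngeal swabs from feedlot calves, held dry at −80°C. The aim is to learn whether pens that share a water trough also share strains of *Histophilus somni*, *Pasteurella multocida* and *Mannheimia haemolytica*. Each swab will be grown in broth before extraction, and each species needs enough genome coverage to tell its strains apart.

A harvest taken as soon as total 16S flattens can leave *H. somni* too thinly covered to compare strains. In aerated glucose broth, the total levels off at 10 h, but *H. somni* DNA from at least some culture-positive swabs climbs until about 14 h. Typical coverage is then at least threefold higher.

1. **Set aside three or four known-positive swabs and one negative.** Match their storage to the pen samples, because the timing has not been established across feedlots or storage periods.
2. **Thaw briefly and put each head in 14 mL brain heart infusion with 1% glucose.** This can enrich *H. somni* even though pure cultures normally need CO₂ and supplements.
3. **Stir vigorously at 35°C under an air-permeable seal.** This keeps the broth aerated.
4. **Pellet 1 mL at 0, 8, 10, 12, 14 and 16 h.** Measure copies per mL with a qPCR for each species, since 16S cannot show their individual peaks.
5. **Graph the positives separately.** Averaging in a negative can conceal the increase.
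6. **Compare *H. somni* with its starting level.** If it never increases in the positives, negatives from this broth are unreliable, so first try fresh swabs or supplemented broth in 5% CO₂. Otherwise, keep the broth.
7. **Find when the three targets are jointly highest.** Expect *P. multocida* to peak at 14 h too, with a smaller coverage gain. *M. haemolytica* flattens by 8 h in qPCR, yet tends to yield more sequence at 14 h than at 10 h.
8. **Use other methods for community proportions and *Mycoplasma bovis*.** Broth skews the proportions, and *M. bovis* stays scarce, with some detections lost by waiting.

Book the pen samples for a 14 h harvest, and move it only if your curves favor another hour.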